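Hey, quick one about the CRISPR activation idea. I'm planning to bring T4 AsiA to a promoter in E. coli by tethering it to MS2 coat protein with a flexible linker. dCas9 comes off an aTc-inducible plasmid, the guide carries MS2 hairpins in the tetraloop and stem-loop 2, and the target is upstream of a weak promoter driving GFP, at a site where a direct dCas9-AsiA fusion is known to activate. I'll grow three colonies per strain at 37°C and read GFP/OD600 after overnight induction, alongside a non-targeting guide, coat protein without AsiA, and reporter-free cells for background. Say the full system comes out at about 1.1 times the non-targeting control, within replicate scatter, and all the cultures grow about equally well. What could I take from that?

If this negative were misleading, the failure would lie in assembling the complex, since none of your controls shows that anything reaches the promoter. The hairpins could spoil guide folding, but the tetraloop and stem-loop 2 protrude from Cas9 and generally tolerate MS2 insertions. Binding would have to fall substantially to erase activation, which is unlikely with a proven spacer.

A likelier blind spot is the coat protein fusion. Free AsiA binds sigma70 and inhibits growth when well expressed, so equal growth gives no assurance that you have enough active protein. Even a functional fusion may be badly placed: bacterial activation is sensitive to distance and helical face, and a site that suits the direct fusion needn't suit AsiA hanging from RNA hairpins.

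You could conclude that this configuration gives no detectable activation, with 1.1-fold counting as no effect. You couldn't conclude that MS2 recruitment of AsiA is unworkable. I'd run the direct fusion alongside as a positive control, blot for the coat protein fusion, and confirm that the modified scaffold represses when aimed within an expressed reporter. If those pass, try shifted target sites and a 3′ MS2 hairpin.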